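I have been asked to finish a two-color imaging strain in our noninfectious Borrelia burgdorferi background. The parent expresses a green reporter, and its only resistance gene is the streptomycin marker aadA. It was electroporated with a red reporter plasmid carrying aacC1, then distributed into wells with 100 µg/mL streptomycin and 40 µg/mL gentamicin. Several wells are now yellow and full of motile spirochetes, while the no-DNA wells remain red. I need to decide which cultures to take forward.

Wells turn yellow when cells multiply under selection and acidify the medium. That can happen without transformation if the parent carries the PflgB-aphI kanamycin cassette, which can lift the gentamicin minimum inhibitory concentration from about 20 to 80 µg/mL. Such a parent needs at least 80 µg/mL, checked against it beforehand. Mine carries only aadA, which gives no appreciable gentamicin protection, so 40 µg/mL was appropriate, and the red control wells agree. I will expand the positive wells at the same doses and confirm the plasmid by PCR as usual.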